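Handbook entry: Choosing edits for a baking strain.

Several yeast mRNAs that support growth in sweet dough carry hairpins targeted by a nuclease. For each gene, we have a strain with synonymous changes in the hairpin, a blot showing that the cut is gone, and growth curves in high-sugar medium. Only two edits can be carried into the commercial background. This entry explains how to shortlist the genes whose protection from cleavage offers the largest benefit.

1. Before ranking, pair every synonymous allele with a short in-frame hairpin-tip deletion that stops cleavage and preserves protein function. Synonymous edits can create splice acceptors that divert RNA into decay, so your best target could rank low despite a clean blot.

2. Check each edited region for a fresh pyrimidine-adenine-guanine triplet, especially behind a pyrimidine-rich stretch. It needs an upstream branch point and donor, which may be cryptic.

3. Perform RT-PCR spanning donor, edit and native acceptors, then sequence unfamiliar bands. Impairing the nuclear exosome makes unstable products visible.

4. Where the deletion wins, knock out the donor in both alleles and the unedited gene. Recovery to the deletion's level, with little effect from the donor change alone, points to added splicing.

5. Rank growth rates using only alleles without new junctions. Cover several sugar levels and times, because decay routes shift with stress.

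6. Carry those validated alleles forward. Do not adjust the old scores by a fixed factor, since evidence from one gene gives only the direction of bias.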